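A hasty maize geneticist, finding one fertile plant without the candidate fertility-restoring mutation, would cross that gene off. But only restored pollen functions, so every cross selects for fresh restoring mutations elsewhere. Demand the candidate in every fertile descendant and you can eliminate the right gene.

Now take algal oil droplets. You might insist that their proteins be enriched in the droplet fraction. Yet in crude preparations a real, abundant coat protein can show no enrichment, possibly because some is shed into the comparison fractions. Both rules make a usual property compulsory.

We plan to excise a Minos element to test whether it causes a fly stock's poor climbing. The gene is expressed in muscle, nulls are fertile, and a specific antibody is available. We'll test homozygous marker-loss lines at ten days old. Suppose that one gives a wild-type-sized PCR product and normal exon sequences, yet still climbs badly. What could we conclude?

You're tempted to blame another gene. But that makes a usual property of broken genes, visible damage, compulsory too. The altered band or exon is our enrichment score, and the stubborn line is our exceptional maize plant, threatening to acquit the right gene. The match stops there: the maize exception carries a mutation elsewhere, whereas ours may still be mutant at this very locus.

Minos can leave completely, sparing the exons, and the line can still lack detectable protein. We know this from a single allele, and a small intronic deletion is only the suspected cause. So conclude nothing yet. Validate the antibody on a null and stain every line, with positive and null controls. If your poor climber lacks signal, test it over a deficiency and try cDNA rescue. Failure to complement, together with rescue, would implicate the gene. Then sequence the entire locus, introns too, against the parental chromosome.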